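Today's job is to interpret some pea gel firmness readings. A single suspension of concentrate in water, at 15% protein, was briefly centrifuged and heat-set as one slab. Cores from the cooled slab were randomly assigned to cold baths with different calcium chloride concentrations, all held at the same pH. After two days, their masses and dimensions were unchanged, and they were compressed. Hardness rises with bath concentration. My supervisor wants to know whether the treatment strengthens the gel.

My first question is whether anything besides the gel material could differ systematically among these cores. Hardness gets misleading when calcium or acid goes into a concentrated suspension before setting. The mix can gel weakly and keep air through centrifugation, and heating then turns that air into voids. Different doses end up with different amounts of damage.

Here the cores first met the calcium after they had been cooked and cooled. It had no chance to affect how much air survived the spin or how bubbles grew in the heat. Whatever holes the slab contained were shared out at random, so they can add scatter but have no reason to follow dose. I don't need a separate investigation of trapped air.

I'll go ahead and plot hardness against bath concentration, fit the trend and report its uncertainty. The baths were matched for pH, and the unchanged masses give me no reason to suspect concentration by water loss. If the rise exceeds the scatter, I'll say that soaking in calcium chloride makes this gel more resistant to compression, noting that the cores came from one preparation.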